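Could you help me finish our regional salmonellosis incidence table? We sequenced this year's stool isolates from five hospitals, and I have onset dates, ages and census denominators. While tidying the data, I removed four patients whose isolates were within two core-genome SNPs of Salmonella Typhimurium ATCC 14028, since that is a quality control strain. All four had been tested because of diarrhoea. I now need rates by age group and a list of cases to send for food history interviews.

Genomes like these four reach a database through contamination or mix-up, laboratory-acquired infection, or infection from food, animals or the environment. Descendants of ATCC 14028 circulate outside laboratories and can match stocks exactly, so your filter may have removed real cases.

Restore all four provisionally, then investigate.

1. Ask every laboratory that handled them which controls it used and when. Simultaneous manual handling makes contamination more plausible, while absence of the strain makes it unlikely.
2. Examine whole assemblies, excluding contaminating DNA and sequencing controls. Engineered markers indicate laboratory origin, and newly acquired natural plasmids or prophages favour time outside. Usually you will find neither, which settles nothing.
3. Verify the sources, dates and places of matching genomes.
4. Interview all four about food, animals and laboratory contact, including through their households.
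5. Have fresh stool tested independently, or reculture the originals.

Calculate each rate as cases divided by population, times 100,000, noting which cases have unresolved sources. Remove someone only on independent evidence of contamination, and do not declare an outbreak from similarity alone.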